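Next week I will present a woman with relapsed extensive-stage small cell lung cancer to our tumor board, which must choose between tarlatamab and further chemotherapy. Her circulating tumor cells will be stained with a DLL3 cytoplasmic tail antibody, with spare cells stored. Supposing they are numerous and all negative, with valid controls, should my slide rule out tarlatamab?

No. Tell the board that roughly one low scorer in four still responds or stabilizes, and that responses can occur even with numerous negative cells. The stain reports DLL3's tail, while tarlatamab binds its extracellular domain.

Have the spare cells split and stained with tail and validated extracellular antibodies, alongside positive and negative lines. Extracellular signal would show DLL3 that the first test missed. If both are negative, consider tissue, since expression varies within tumors.

Put "cytoplasmic epitope not detected" on the slide, describe the odds as unfavorable, and keep tarlatamab among her options.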